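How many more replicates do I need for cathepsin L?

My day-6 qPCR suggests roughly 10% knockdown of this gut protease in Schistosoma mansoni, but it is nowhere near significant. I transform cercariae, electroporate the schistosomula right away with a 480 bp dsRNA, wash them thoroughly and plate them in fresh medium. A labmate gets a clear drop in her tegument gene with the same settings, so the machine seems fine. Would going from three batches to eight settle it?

Eight is unlikely to help. If your paired ΔCt differences have a standard deviation of half a cycle, even 15% knockdown takes nearly forty batches to detect reliably, while 75% takes three or four.

You can probably get that larger effect by leaving the dsRNA with the worms. Freshly transformed schistosomula respond chiefly to long dsRNA that remains around them, most likely because they start eating it very early. A pulse and wash does little to gut transcripts but can halve tegument ones, which would explain your labmate's success. Simple soaking normally exceeds 75% for both.

Skip the electroporator. Put about 400 worms into 1 ml of Basch Medium 169 with 5% serum, add dsRNA to 30 µg/ml, and harvest after six days. Amplify outside the dsRNA region so that residual template cannot mask the drop.

This does not hold in everyone's hands, so split your next batch between soaking and your current procedure, giving each an irrelevant-dsRNA control. Decide on replication after you have seen that comparison.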